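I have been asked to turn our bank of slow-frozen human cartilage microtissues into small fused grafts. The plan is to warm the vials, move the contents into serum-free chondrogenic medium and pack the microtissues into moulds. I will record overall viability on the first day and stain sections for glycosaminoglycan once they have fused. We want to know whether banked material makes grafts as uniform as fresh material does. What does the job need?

A viability figure averages over each whole microtissue, while a joint is built from surfaces alone. Going straight from the vial into serum-free medium kills surface cells, yet the average stays fairly high. The pieces still fuse, leaving glycosaminoglycan-poor seams that do not remodel. If those seams are trapped dead cells, as seems likely, my best chance to prevent them comes before moulding.

So I need a gradual exit from the freezing solution, with the thaw and all liquids at 37 °C. Each 1 mL vial gets washed in 10 mL of DMSO-free medium with 90% fetal bovine serum. Five minutes in 50% serum follows, then five in 10%, then a wash into serum-free medium. If the killer is an abrupt loss of external protein, this softens it, and if it is leftover DMSO, this rinses it away.

I should get almost complete survival and better staining, although early metabolism may lag. I will add the washes, locate dead cells by confocal live/dead imaging, and fuse at 2% oxygen beside never-frozen controls.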